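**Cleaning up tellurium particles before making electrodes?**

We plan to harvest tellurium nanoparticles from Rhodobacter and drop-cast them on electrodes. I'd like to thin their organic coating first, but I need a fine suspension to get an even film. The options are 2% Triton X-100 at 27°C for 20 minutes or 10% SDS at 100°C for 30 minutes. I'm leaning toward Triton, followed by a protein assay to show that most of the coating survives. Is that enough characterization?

**Best answer**

No, because a protein assay cannot show dispersion. Bacterial selenium particles can clump more after Triton than after boiling SDS, although Triton takes off less coating. Their response to SDS varies between labs for unknown reasons, even with the same strain, from no significant diameter change to stepwise growth as coating is lost. None of this is established for tellurium, but it is good reason to test yours.

1. Split a batch into untreated, water-only, Triton and SDS portions. Pellet and rinse the last three identically.
2. Measure diameter, polydispersity and zeta potential by light scattering in water. Confirm any clumps in several electron microscope fields.
3. Separately, pellet the particles away from detached material and assay protein, carbohydrate and lipid per milligram of dry particles, allowing for the particles' own absorbance.

If the water-only portion grows, try changing the spin and resuspension first. If a detergent makes the scattering readings worse still, adjust or drop it. Make your electrodes with a wash that both thins the coating and leaves those readings steady.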